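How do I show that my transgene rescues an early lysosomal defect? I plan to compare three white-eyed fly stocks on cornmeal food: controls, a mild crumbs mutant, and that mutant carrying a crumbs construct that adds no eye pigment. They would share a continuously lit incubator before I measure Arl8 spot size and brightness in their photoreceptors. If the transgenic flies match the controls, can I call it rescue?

You could end up crediting a construct that does nothing. Under constant bright light, controls form Arl8 clusters too, so even unrescued mutants match them. Constant darkness also erases the difference, and dim days may hide it.

Give all three stocks five or ten days at 25°C, alternating 12 hours at 2,100–2,500 lux with 12 of complete darkness. These settings work for white-eyed crb^(P13A9). With another allele, pilot brightness and duration first, since some mutants degenerate despite dark nights.

Claim rescue only if rhabdomeres are intact, unrescued mutants exceed controls, and the construct closes that gap.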